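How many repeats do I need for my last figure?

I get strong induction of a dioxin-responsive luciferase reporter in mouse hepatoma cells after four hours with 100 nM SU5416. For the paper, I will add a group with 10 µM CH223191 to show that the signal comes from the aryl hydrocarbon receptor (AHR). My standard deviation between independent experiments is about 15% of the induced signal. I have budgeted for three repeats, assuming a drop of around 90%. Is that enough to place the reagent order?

Change the assumed drop before you order. SU5416 largely escapes CH223191 in short hepatoma reporter assays, so expect the combination to read near SU5416 alone. A hundredfold excess guarantees little, because blockade depends on the ligand and 100 nM may already be saturating. Plan on retaining 80 to 100%, which is only a guess.

For 80% power at 5% significance, each group needs about 16 × (SD / difference)² independent replicates. With your SD, that means 9 for a 20% drop and 36 for a 10% drop. With three, report a confidence interval and do not claim there was no inhibition.

The evidence is thin and results differ between labs, so run a pilot. Titrate the antagonist against SU5416 and against 1 nM TCDD, your control for blockade. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle).

If blockade is weak, spend the budget on comparing AHR-deficient cells with receptor-restored cells. SU5416 does require AHR, and losing the response along with the receptor would make the figure you want.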